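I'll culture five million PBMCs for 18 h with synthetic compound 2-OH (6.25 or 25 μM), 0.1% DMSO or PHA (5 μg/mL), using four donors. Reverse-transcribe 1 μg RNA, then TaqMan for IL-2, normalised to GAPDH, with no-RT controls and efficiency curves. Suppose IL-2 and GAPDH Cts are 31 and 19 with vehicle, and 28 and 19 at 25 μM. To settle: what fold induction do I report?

Your TaqMan signal reflects the number of amplifiable IL-2 templates in a fixed amount of RNA. The IL-2 minus GAPDH difference is 12 cycles with vehicle and 9 with compound, giving a ΔΔCt of −3. If there were no induction, you would expect IL-2 to stay near 31.

One thing I would consider is whether the compound shifts GAPDH, which can rise when lymphocytes activate. To create this result through normalisation alone, GAPDH would have to fall eightfold, moving its Ct to about 22. Instead it stays at 19 with the same 1 μg input, and the whole change is in IL-2. A hidden shift would need an equal and opposite change in loading or reverse transcription, which is unlikely across four donors.

Genomic DNA could also contribute at a Ct as late as 31, but your no-RT controls test that directly. If they are negative or at least five cycles later, the contribution is about 3% or less. Your efficiency curves cover the remaining assumption, and even 90% efficiency would only bring the estimate to about sevenfold.

Report an approximately eightfold induction of IL-2 mRNA at 25 μM 2-OH after 18 h, relative to 0.1% DMSO and normalised to GAPDH. Calculate ΔΔCt within each donor and give the geometric mean with its interval, using the measured efficiencies if they differ appreciably from 100%.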